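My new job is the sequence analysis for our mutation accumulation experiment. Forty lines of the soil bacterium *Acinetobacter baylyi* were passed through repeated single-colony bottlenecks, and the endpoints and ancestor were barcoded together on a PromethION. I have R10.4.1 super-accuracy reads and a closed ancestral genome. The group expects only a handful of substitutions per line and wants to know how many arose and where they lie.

Nearly every mutation here will have just one carrier. That matters because Clair3's `--haploid_precise` can mistake a solid SNP for a heterozygous call and discard it. No other line would nominate that position, so recounting Clair3's sites would leave it lost. Keeping all heterozygous calls would add more errors than it removed. Above all, I need a second source of candidates.

1. I'll confirm that the cultures were pure and depth is near 100×, then map everything, including the ancestor's reads, to the ancestral genome.
2. I'll run Clair3 with the matching model and `--include_all_ctgs --no_phasing_for_fa --haploid_precise`, and run BCFtools independently on the same alignments.
3. I'll filter them separately, beginning near 0.8 allele frequency and setting quality thresholds from each score distribution. Quality 30 and frequency 0.9 would be too strict.
4. I'll pool both callers' positions across all samples and count bases at each one in every sample. Anything lacking a clear majority on both strands becomes N. An absent call does not prove the ancestral base.
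5. I'll examine disagreements by rerunning Clair3 without the haploid option, reinstating a heterozygous call only when BCFtools and the counts back it.
6. I'll retain repeats where reads map uniquely at normal depth, because masking them all would sacrifice resolvable mutations.
7. I'll skip Gubbins, as these lines were propagated apart. If recombination were plausible, I'd run it on both call sets and compare what it removed.
8. I'll compare actual positions and alleles, since equal totals can conceal different SNPs. I'll also build a tree per caller, leave conflicting branches unresolved, and check doubtful groupings with Medaka-polished Flye assemblies.

The evidence for dropped calls is confined to Enterobacterales and one Clair3 version, and the rescue is unbenchmarked. Both callers could also share basecalling errors. I'll therefore request Illumina reads for several lines and compare mapping and assembly calls against them, since either could suit this species better.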